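How much can a disabled protein still do? Pore mutants of ORAI calcium channels can flatten a standard calcium entry assay, yet the cells continue to produce calcium spikes that deleting all three channel types would stop. An undetected trickle probably keeps their internal stores supplied.

Similarly, fibroblasts immortalised with large T protein are often regarded as lacking the damage regulator p53. Severe, sustained DNA damage can still switch on its target genes, probably because some p53 escapes restraint. In both cases, an inhibited protein has been counted as a missing one.

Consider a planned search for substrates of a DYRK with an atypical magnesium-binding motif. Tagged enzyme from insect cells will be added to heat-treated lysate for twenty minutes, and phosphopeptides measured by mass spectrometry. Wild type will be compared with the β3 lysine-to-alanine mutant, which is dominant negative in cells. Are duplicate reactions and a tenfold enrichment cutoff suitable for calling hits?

Both choices assume that a protein still present in the tube contributes nothing. If it keeps working, the reference rises and true differences shrink. Like the mutant channel and restrained p53, the lysine mutant may sustain the very process it is supposed to exclude. Real substrates would be phosphorylated in both reactions and discarded.

The analogies cannot give the size of the error. It is a particular fact that this mutant of a divergent DYRK can be about half active on a generic substrate, although the evidence covers only one kinase. That would limit enrichment to about twofold. Dominant negativity is no reassurance, since a half-active mutant can show it strongly while much weaker enzymes show none.

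Settle the control before the statistics. Assay the lysine mutant, a catalytic-aspartate mutant and several activation-loop mutants at equal amounts in the linear range, with enough replicates to resolve twofold differences. Include wild type and a mock purification, and calculate 100 × (mutant − mock) / (wild type − mock). Choose a well-behaved mutant near zero, then set the screen's cutoff and replication from the contrast it provides.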